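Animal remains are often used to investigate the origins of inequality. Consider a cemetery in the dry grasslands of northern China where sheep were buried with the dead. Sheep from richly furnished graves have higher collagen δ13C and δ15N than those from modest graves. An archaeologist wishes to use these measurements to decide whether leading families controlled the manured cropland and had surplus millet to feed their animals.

An argument about land ownership first needs evidence that the sheep ate from fields. Flocks herded among saltworts and amaranths could show the same pattern, because wild C4 herbs can be naturally enriched in nitrogen-15 relative to coexisting C3 herbs. A reasonable allowance in this region is 2.3‰, ranging over roughly 1–5‰ with the species eaten.

Obtain each group's C4 fraction from its carbon values, multiply the difference between the fractions by the allowance, and subtract the product from the δ15N gap. If the wealthy families' sheep ate half their diet as C4 plants and the others a fifth, about 0.7‰ needs no social explanation beyond different grazing grounds. Repeat across the range, including uncertainty in diets and averages.

When no clear excess survives, the nitrogen values cannot establish privileged access to manured land, although they do not disprove it. A clear excess must still be weighed against arid or dung-rich pasture and animal physiology.

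The plant pattern is not consistently reported and can vanish or reverse. Test it with wild grazers of the same period before drawing social conclusions.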